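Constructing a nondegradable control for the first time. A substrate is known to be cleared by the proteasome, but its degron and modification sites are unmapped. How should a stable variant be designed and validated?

I would map the degron and mutate that, because removing lysines often just shifts ubiquitination to other sites.

1. Measure the wild-type half-life at modest expression, using 50 to 100 µg/mL cycloheximide over 0 to 8 hours. Include 10 µM MG132 for 4 to 6 hours as a control.
2. Use AlphaFold and conservation to find disordered regions and candidate motifs, and check PhosphoSitePlus for modifications. Compare small N-terminal and C-terminal tags, since either can mask a terminal degron.
3. Make six to eight deletions that respect domain boundaries. A GFP fusion with mCherry expressed from the same transcript allows quick screening by flow cytometry.
4. Confirm that the region you identify destabilizes GFP by itself, then scan it with blocks of three to five alanines, including possible phosphosites. Keep the smallest change that stabilizes the full protein.
5. Validate with three independent chases at matched starting levels. Expect a longer half-life, little further accumulation with MG132, and less ubiquitination in a denaturing pulldown.
6. Check solubility, localization and activity, since aggregated or mislocalized protein can also look stable.

If no discrete degron emerges, map sites by diGly mass spectrometry and change those lysines to arginine, singly and as a small set, adding neighbours if needed. Many substitutions in a folded domain can mask a stabilizing one, possibly by weakening the fold, so test single sites even if a larger block still degrades. Keep a fully lysine-free version as the last resort, because it may misfold or still be degraded through N-terminal ubiquitination or a ubiquitin-independent route.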